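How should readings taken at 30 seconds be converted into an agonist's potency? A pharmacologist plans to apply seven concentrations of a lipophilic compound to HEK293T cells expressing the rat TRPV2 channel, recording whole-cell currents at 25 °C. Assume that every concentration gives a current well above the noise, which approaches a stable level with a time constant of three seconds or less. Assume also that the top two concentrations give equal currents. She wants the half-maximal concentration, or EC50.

Start with how each reading arises. A current approaching its final value S(c) at concentration c, with time constant τ, follows

I(c, t) = S(c) × [1 − exp(−t/τ)].

The EC50 describes S(c), so a reading is suitable when the bracket is close to one. If τ is long, the reading falls short, and if that shortfall varies with concentration, the curve changes shape.

Readings do fall short with the cannabinoid C16 at rat TRPV2 in HEK293T cells. Even after a heat ramp has enlarged them, its currents keep climbing for minutes at 25 °C. Its curve therefore requires both prior heating and recording at 42 °C.

Here, however, t is 30 seconds and τ is at most three. The missing fraction is no more than exp(−10), which is below 0.01 percent. Every reading is effectively S(c).

Subtract the agonist-free baseline and fit the Hill equation, I = Imax × cⁿ/(EC50ⁿ + cⁿ), where Imax is the maximal current and n is the slope coefficient. The matching top responses anchor Imax. She should record at 25 °C as planned and report the fitted EC50.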